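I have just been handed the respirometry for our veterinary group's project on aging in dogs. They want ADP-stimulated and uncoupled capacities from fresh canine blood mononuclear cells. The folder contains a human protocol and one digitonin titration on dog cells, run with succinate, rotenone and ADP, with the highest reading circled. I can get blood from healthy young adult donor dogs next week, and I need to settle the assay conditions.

That circled reading worries me. In human PBMCs the curve has two phases, and its summit delivers enough digitonin to push uncoupled capacity (E) under ADP-stimulated capacity (P). A titration without FCCP cannot show me whether that happens in dogs.

I will therefore give separate chambers different doses below the summit, keeping at least 5 million cells/mL and a fixed delay after collection. Each gets about 15 minutes with digitonin, pyruvate and malate. ADP, glutamate and succinate will give me P, and gradual FCCP additions without oligomycin will give E. I will deduct whatever persists after rotenone and antimycin A.

I am looking for two high, similar rates. Low P with preserved E suggests unopened cells. A sagging E warns of excess detergent, and losing both rules the dose out.

However, the evidence is thin even in humans, and phosphorylation may really be limiting in dogs. If P levels off while E stays higher across neighboring doses, I will accept that gap rather than add detergent to close it.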